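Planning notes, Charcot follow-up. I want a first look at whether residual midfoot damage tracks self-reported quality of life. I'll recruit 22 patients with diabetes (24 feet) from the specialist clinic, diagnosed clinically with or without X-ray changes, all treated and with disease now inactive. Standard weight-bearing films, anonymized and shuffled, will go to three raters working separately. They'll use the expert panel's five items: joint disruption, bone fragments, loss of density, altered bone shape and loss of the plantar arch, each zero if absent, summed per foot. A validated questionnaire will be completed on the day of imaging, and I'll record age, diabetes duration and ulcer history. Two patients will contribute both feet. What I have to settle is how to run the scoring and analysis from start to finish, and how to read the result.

A correlation needs a spread of scores, so could too many feet score zero? A few treated before X-ray changes appeared may do so, but they belong at the bottom of the ranking. Most Charcot feet reach specialist care with some structural damage, and altered bone shape, joint disruption and arch loss persist after the disease settles. These five items should therefore give enough spread.

The tighter limit is having 22 independent observations, since quality of life belongs to the patient. A correlation must reach roughly 0.43 in magnitude to be significant, and the sample won't support adjustment for three covariates.

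I'll keep raters blind to the questionnaires, report agreement as an intraclass correlation and average their totals. For bilateral patients, I'll prespecify the worse foot. Then I'll plot score against quality of life and report Spearman's correlation with its confidence interval, examining age, diabetes duration and ulcer history descriptively. Poorer quality of life at higher scores will be preliminary evidence of an association, while a weak correlation will leave a moderate one possible.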